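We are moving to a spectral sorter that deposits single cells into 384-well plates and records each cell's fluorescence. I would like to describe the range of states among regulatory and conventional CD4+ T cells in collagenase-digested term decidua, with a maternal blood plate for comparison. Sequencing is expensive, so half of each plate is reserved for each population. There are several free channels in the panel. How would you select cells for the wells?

Most people would fill half the plate with CD25-high CD127-low cells and half with CD127-positive PD-1-negative cells. In decidua, that removes states you hope to describe: CD127-expressing Tregs, and PD-1-high FOXP3-negative cells that are probably conventional effectors. Single-cell resolution cannot restore cells that were never deposited.

Give a free channel to CD26. From live decidual CD4+ T cells, send CD25-high CD26-low events to the Treg wells and CD25-low/intermediate events to the others, leaving a margin between them. Save CD127, PD-1 and TIGIT purely as index measurements. Use ordinary CD25/CD127 selection for the blood plate.

The gain is not firmly established, and laboratories disagree, so pilot it on a few donors. Surface-stain and fix leftover digest, then stain for FOXP3 and Helios. For each competing Treg gate, ask what fraction of its cells carry both proteins and what fraction of all double-positive CD4+ cells it captures. Balance the two, restain small bulk sorts from both final gates, and expect some Treg wells to contain conventional cells.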